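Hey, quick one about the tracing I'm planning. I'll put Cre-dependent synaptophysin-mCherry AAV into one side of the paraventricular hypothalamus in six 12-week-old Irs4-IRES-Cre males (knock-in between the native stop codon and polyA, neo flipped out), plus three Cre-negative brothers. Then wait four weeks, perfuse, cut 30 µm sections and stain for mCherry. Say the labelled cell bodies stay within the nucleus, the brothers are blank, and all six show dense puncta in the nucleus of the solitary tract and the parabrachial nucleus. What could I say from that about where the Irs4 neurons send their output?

The natural reading is that paraventricular Irs4 neurons project directly to both the nucleus of the solitary tract and the parabrachial nucleus. Synaptophysin-mCherry concentrates in presynaptic terminals, the confined cell bodies identify the source, and the blank brothers show that labelling needs Cre.

That would come undone if Cre were active in neurons that don't express Irs4, but your design leaves little room for it. Cre is translated from the native Irs4 transcript, under the gene's own regulation, and the neo cassette that could disturb expression is gone. Transient developmental expression, which can mislead in a reporter cross, won't label anything here, because the virus arrives at twelve weeks and needs Cre to be present then.

So the reading holds. You could say that, in adult males, Irs4-expressing paraventricular neurons send dense, reproducible projections to both regions, which places them well to influence satiety and autonomic circuits. That describes the population, whether individual neurons branch to both targets or separate subsets supply each.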